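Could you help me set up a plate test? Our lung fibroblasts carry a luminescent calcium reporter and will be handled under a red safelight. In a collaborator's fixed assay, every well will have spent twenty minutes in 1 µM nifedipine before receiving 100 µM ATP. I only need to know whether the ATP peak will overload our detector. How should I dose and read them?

Nifedipine's light sensitivity is the usual worry, but you have a safelight and need no excitation lamp.

Reading a signal under a blocker does mix its intended and unintended effects, which matters when the result is attributed to one target. Nifedipine alone can raise calcium in lung fibroblasts, so someone testing for L-type channels would need to try depolarisation first and record the drug's arrival.

You, however, only need the absolute brightness under the assay's conditions. Nifedipine may well change it, but it will do so in the real assay too, so that change belongs in your answer.

Preincubate in the dark for twenty minutes as usual, using the assay's cell density and reader settings. Inject ATP, record through the peak in several wells, and compare the highest raw reading with the detector's linear limit.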